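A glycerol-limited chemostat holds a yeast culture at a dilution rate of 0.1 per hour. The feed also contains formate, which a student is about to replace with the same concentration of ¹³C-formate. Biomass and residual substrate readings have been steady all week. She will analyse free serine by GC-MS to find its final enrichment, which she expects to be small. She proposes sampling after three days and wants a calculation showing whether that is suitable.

Keep the three-day harvest. For a pool with labelled fraction x, turnover constant k and incoming labelled fraction p, the balance is dx/dt = k(p − x). Label therefore falls only when p drops below x. That can happen in non-growing cells fed formate alone, probably because they starve and draw on old biomass. These cells grow steadily on glycerol, so assimilation continues while old biomass washes out as exp(−Dt). At 72 hours, exp(−0.1 × 72) is below 0.1%. Serine should have reached its plateau, ready for comparison with an unlabelled control.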